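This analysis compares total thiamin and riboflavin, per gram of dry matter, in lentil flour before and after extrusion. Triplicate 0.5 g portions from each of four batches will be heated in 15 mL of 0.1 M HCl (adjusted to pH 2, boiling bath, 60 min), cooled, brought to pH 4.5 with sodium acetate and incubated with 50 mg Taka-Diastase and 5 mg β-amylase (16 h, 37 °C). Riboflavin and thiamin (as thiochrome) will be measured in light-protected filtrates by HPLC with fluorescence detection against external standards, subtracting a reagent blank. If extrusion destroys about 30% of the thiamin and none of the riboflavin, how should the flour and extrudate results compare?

Your totals depend on releasing the free vitamins, since any remaining phosphates would elute separately and be missed. Taka-Diastase normally supplies the necessary phosphatase activity, and 16 hours at pH 4.5 suits it. Most thiamin in mature pulses is also already free. If roughly a fifth were phosphorylated and a quarter of that escaped conversion, you would read only 5% low, with much of the error shared by both materials. Incomplete flavin conversion would likewise affect absolute contents more than the ratio. Digesting thiamin diphosphate and FMN standards is enough to check your enzyme lot.

Lentil phenolics could also lower thiochrome yield relative to clean standards. However, both samples contain the same unfractionated material, and recovery would have to be about 43% higher after extrusion to hide the loss. A smaller shift is more plausible, and spiking each extract would reveal it.

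You should therefore find about 70% as much thiamin per gram of dry matter in the extrudate as in the flour, with riboflavin essentially unchanged. Using each material's own moisture content, expect within-batch ratios near 0.70 and 1.00, respectively.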